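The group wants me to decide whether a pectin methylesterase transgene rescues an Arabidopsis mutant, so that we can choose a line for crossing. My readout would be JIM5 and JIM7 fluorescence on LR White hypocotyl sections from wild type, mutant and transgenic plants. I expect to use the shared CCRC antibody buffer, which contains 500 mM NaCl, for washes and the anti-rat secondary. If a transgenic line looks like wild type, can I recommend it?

A claim of rescue rests on two comparisons: the mutant must differ from wild type, and the transgene must remove that difference. Both need dependable labeling. With 500 mM NaCl washes, JIM and LM antibodies bind less consistently on Arabidopsis LR White sections, so I could see a false defect or a false rescue. The buffer's success with mouse CCRC antibodies is no reassurance for these rat ones.

First I will make 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L), for washing and for diluting the secondary. Both of my antibodies give interpretable labeling in it, though I have no figure for how much steadier they become.

Next I will take adjacent sections from a known positive wild-type block. For each antibody, about three slides go through 100 mM and three through 500 mM (29.2 g/L). I will match lots, dilutions, incubation times and exposure. I will also omit the primary from one extra slide per buffer, in case lower salt lifts the background. The whole comparison gets repeated on a second day, as a single good run could hide an occasional failure.

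If specific signal is stronger or more even at 100 mM, I will switch and redo any high-salt labeling. If both buffers succeed on both days, that antibody can stay in the shared one. If both fail, I will look into the primary, the secondary and the tissue preparation. Only then will I label all the genotypes together, using one buffer per antibody.

My supervisor asks, "What is actually going wrong, and would the answer change your plan?"

Salt is the likely culprit, perhaps by loosening the primary's hold on its glycan or by impairing the anti-rat secondary. Differences between runs or antibody lots have not been ruled out. The plan stands either way, because it lowers the salt for both the washes and the secondary, fixes the lots and spans separate days. I will run the comparison first and recommend only a line that then matches wild type repeatedly.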